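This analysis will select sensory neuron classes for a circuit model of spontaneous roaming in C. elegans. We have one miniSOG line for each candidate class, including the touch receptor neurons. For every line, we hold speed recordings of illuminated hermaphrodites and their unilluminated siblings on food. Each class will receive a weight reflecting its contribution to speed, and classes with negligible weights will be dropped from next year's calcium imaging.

Weighting each class by its sibling difference is the natural choice, but it could discard neurons already impaired by miniSOG in darkness. Evidence for this is mixed in touch neurons and unestablished elsewhere, so we will check every line.

Before assigning weights, we will record dark carriers alongside background-matched noncarriers, using undisturbed hermaphrodites on food. We will estimate carrier minus noncarrier speed, with confidence intervals accounting for plate and day. Where carriers are already slow, a negligible sibling difference will not justify a zero weight. That class stays on the imaging list pending an independent line.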